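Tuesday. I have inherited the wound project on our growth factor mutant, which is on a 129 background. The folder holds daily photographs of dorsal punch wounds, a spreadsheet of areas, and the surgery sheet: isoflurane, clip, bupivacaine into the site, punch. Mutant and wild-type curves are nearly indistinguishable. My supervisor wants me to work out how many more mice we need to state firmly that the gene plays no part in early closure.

My first thought was a power calculation, but what would more of these mice show? Every site got bupivacaine. That only cancels if it affects both genotypes equally, and it can drag wild types down to the mutants' rate for days while leaving closure day alone. I could end up very confident about a zero that the drug created.

So the new animals must include both genotypes without it. Labs disagree about this effect, which means I should measure it here: saline versus bupivacaine, randomised within genotype, in the same sessions. I'll ask the vet about replacement pain relief for everyone, and how that might affect healing.

Each mouse gets one number, the trapezoidal area under its curve of area/starting area for days 0–5. I'll estimate the saline genotype gap minus the bupivacaine genotype gap. With n mice per arm and a common pilot standard deviation s, its standard error is about 2s/√n, which guides group size and the confidence interval.

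Slowed wild types plus a narrowed gap would indicate masking. Today I can only tell my supervisor that nothing was detected under bupivacaine and the question is still open.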